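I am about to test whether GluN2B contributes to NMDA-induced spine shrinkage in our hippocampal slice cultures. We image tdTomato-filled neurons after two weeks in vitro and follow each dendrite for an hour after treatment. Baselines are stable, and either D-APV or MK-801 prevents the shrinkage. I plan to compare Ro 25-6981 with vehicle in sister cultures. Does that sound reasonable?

Yes, go ahead with Ro 25-6981. It misleads when agonist binding drives shrinkage without ion flow, and that situation calls for a glutamate-site competitor such as conantokin-G. Your shrinkage is prevented by the pore blocker MK-801, which points to a requirement for current, so reducing GluN2B current is a sensible test.

Preincubate at your usual selective concentration, maintain the drug during imaging, and compare baseline-normalized volumes with vehicle, using donor animals as replicates. Less shrinkage would support a GluN2B contribution. As always, verify drug activity before interpreting a negative result.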